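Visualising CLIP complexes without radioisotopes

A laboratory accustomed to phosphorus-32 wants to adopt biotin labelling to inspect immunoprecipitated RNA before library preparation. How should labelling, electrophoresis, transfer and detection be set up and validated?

Ligate pCp-biotin to the RNA on the beads. After partial RNase digestion and stringent washing, dephosphorylate the 3′ ends, then label about 10% of the immunoprecipitate with T4 RNA ligase 1 overnight at 16 °C, reserving the rest for libraries.

Wash, elute in LDS buffer at 70 °C and run a 4 to 12% Bis-Tris gel. Wet-transfer overnight at 30 V to the nitrocellulose you will use for libraries, avoiding the nylon in detection kits because it retains free RNA. Detect with streptavidin-HRP and chemiluminescence, blocking without milk, which contains biotin.

Validate against phosphorus-32 using a familiar protein, with no-UV, IgG, no-ligase and high-RNase controls. Expect a UV-dependent smear that collapses towards the protein's size with high RNase. Bands without ligase suggest endogenous biotinylated proteins. A faint no-UV smear is usually tolerable, as nitrocellulose retains some free RNA depending on the product. If it exceeds roughly a fifth of the UV signal at the same unsaturated exposure, compare another nitrocellulose.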